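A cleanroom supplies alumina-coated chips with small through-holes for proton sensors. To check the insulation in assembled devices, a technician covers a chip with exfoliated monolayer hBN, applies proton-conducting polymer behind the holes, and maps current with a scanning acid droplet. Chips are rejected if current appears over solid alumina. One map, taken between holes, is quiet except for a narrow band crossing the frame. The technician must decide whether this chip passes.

**1. Does the band prove that the insulation has failed?**

No. Monolayer hBN passes protons, and a wrinkle leaves a passage between crystal and alumina. If the passage reaches a polymer-backed hole, current can flow over a sound coating, probably through trapped water. Automatic rejection could therefore waste a good chip.

**2. What should the technician do before deciding?**

The technician should image height and adhesion by atomic force microscopy on the assembled device, widening the field to include the surrounding holes. The next step is to overlay the settled current, confirm similar wetting on and off the band, and look for a ridge a few nanometres high running beneath it to a hole. The reference level must come from flat supported crystal away from ridges and rims.

**3. How should the outcome be read?**

A connected ridge with quiet surroundings supports wrinkle transport, so the band alone would not justify rejection. Activity lacking that connection calls for a leakage or damage investigation. Observations of such channels are few, so neither current size nor distance from a hole can replace tracing.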